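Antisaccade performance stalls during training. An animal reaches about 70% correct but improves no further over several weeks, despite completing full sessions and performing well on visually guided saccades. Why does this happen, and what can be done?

Most likely, 70% pays well enough. If errors are quick and cheap, the animal can earn its daily reward without suppressing the reflex. Make sure that looking at the stimulus and then correcting is never rewarded, add a timeout of 2 to 3 seconds, and increase the reward for consecutive correct trials.

Before changing anything, split a few sessions by direction, latency and previous trial. Errors concentrated on one side suggest a bias, which usually responds to extra trials or reward on the weak side. Plot accuracy against time from stimulus to saccade, since 70% can mix reflexive glances with rule lapses. In macaques, a dip near 100 ms suggests responding while the stimulus still captures gaze, so remove any gap, keep the fixation point on and dim the stimulus. This timing may not hold in your task, so check where accuracy levels off and count only errors beyond that as lapses. If prosaccades are interleaved, such late errors or errors after switches suggest a poorly learned cue. Make the cues more distinct and return to short blocks before remixing. If saccades go the right way but miss, widen the acceptance window, since antisaccades are inherently less accurate.

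Change one thing at a time for about five sessions. If nothing helps, restore a dim target at the correct location and fade it gradually. Trained macaques often still make 10 to 20% errors, so a stable 80 to 85% in both directions is a reasonable goal, though expect less on gap trials.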